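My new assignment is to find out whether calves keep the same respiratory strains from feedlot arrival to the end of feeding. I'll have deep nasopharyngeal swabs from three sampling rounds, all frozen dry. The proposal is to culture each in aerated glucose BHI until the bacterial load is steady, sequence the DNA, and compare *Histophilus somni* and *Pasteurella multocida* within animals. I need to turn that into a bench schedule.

I should schedule the harvest at 14 h, four hours beyond the point where total 16S steadies. Strain comparisons depend on coverage, and both species peak at about that hour. For *H. somni*, the late rise occurs in some positive swabs if not all, and stopping at 10 h typically leaves a third of the coverage or less. I could mistake a thinly covered strain for one the calf had lost.

Each briefly thawed head goes into 14 mL BHI plus 1% glucose, at 35°C with vigorous stirring and an air-permeable cover.

The arrival swabs will have been frozen longest, and I don't know that the timing holds across storage ages. I'll therefore pilot four culture positives spanning the rounds, with one negative. Pellets from 1 mL at 0, 8, 10, 12, 14 and 16 h will give species-specific qPCR copies per mL, plotted swab by swab.

Since broth reshapes the community, I'll compare strain identities and leave original proportions alone. Once the pilot confirms a rise and its timing, all three rounds get that same harvest hour.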